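The condition labelled "off" in an experiment may be far from silent. When it produces a signal of its own, the difference between off and on understates the process being studied.

Consider the clot-dissolving enzyme tPA, packaged in freeze-dried echogenic liposomes. It is cut off from protein substrates, so one expects no activity until detergent releases it. But it cleaves small test peptides while still enclosed, and a comparison before and after detergent can suggest that nothing was packaged.

Consider also wall-free plant cells given a luciferase gene that responds to the hormone cytokinin. The gene is expressed without hormone too. After an overnight rest, most of the induction is hidden, probably by accumulated enzyme, although the cells remain responsive.

By different routes, both baselines rise enough to conceal something real.

**Worked case.**

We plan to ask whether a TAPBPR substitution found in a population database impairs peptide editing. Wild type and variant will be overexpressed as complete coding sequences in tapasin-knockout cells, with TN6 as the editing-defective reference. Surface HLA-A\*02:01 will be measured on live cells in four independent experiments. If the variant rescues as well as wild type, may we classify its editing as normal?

That classification presumes that losing one activity turns the readout off. Wherever a damaged protein is abundant and retains another way to act, it may not. An editing-defective TAPBPR resembles the packaged enzyme, barred from one substrate but perhaps not all, while overexpression enlarges the remainder much as accumulation probably does for luciferase. A defective variant could thus be declared normal.

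TN6 itself behaves this way. Despite losing binding to folded MHC-I, it rescues when it keeps the native transmembrane domain and tail, probably through chaperoning of nascent molecules. Retest all three luminal domains on the HLA-G transmembrane anchor, which gives access to the surface. Require wild type to rescue and TN6 to approximate empty vector before interpreting the variant. Measure total and surface TAPBPR, and confirm any defect by peptide exchange with purified ectodomain.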